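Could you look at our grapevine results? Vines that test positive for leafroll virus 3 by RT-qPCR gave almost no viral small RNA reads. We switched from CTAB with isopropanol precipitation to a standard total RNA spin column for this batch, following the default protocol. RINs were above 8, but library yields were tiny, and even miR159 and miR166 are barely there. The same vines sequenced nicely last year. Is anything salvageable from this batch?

Probably not much from these libraries. Standard columns lose most RNA below about 200 nucleotides, which explains the missing miRNAs and viral reads. RIN only reflects the long RNA.

- If you have frozen tissue or saved first flow-through, you can recover small RNAs. For tissue, return to CTAB with isopropanol, avoiding lithium chloride. For flow-through, follow the manufacturer's small RNA protocol, which uses extra ethanol.
- The existing RNA should suit RT-qPCR or rRNA-depleted sequencing, your best salvage route. Avoid poly(A) selection, because leafroll virus 3 has no tail.
- If you must resample, use mature petioles or dormant cane scrapings.

Before remaking libraries, compare a new extract with last year's by miR166 stem-loop RT-qPCR. Deeper sequencing won't rescue this batch, so treat its negatives as inconclusive.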